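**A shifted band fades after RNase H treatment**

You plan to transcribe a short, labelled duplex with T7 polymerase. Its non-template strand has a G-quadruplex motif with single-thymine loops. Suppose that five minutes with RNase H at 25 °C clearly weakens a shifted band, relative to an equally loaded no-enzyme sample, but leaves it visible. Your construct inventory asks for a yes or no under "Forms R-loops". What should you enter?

Leftover signal matters when you need an amount. On short T7 templates, R-loops with short-loop DNA quadruplexes partly outlast a mild digest, so the signal lost can understate the yield. Your inventory asks only whether they form, and partial survival cannot undo a clear enzyme-dependent drop. Digestion results vary from lab to lab, so check against your own no-enzyme lane, as your comparison already does. You need no extra band assignments or harsher digestion for this answer. Enter "yes".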